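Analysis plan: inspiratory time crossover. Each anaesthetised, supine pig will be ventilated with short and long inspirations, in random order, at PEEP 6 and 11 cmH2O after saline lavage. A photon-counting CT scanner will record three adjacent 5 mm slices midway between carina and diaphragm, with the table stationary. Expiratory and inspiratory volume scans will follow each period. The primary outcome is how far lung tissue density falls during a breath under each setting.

Subtracting expiratory from inspiratory density compares different tissue, because the lung slides caudally as it fills. At this level in pigs, density rises towards the hila by roughly 3 HU/mm. Inspiration therefore carries denser tissue into the plane and masks part of the fall. Basal collapse might suggest the reverse, but only the neighbouring few millimetres matter.

For each animal and setting, we will proceed as follows.

1. We will take the three slices from simultaneous acquisitions during ongoing ventilation, since breath holds allow extra recruitment and may alter the gradient.
2. We will exclude large vessels and bronchi by one rule throughout, since small inclusions shift the mean.
3. We will regress inspiratory mean density on slice position to obtain g, positive when density rises cranially. Its sign decides the direction of the bias. Findings differ between laboratories, so we will use our measured value.
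4. We will deformably register expiratory to inspiratory volumes, inspect the alignment and calculate the slice's mean caudal displacement, d, at each PEEP. Ventral, middle and dorsal bands will also be examined separately, since movement after lavage tends to peak in the middle third.
5. With changes defined as inspiration minus expiration, we will calculate tissue change = observed change − g × d. For illustration, −100 HU with g = 3 HU/mm and d = 5 mm becomes −115 HU.
6. Because this correction has not been directly validated, we will compare it with the difference between tracked-tissue and fixed-plane changes in the volume scans.

We will report observed and corrected values, expecting a gap of roughly 5–15 HU. Where correction is impossible, a fall will be labelled a fixed-plane measurement that is probably conservative. Differences from whole-lung scans will not serve as a motion correction, because they can also reflect regional variation and breath-hold effects.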